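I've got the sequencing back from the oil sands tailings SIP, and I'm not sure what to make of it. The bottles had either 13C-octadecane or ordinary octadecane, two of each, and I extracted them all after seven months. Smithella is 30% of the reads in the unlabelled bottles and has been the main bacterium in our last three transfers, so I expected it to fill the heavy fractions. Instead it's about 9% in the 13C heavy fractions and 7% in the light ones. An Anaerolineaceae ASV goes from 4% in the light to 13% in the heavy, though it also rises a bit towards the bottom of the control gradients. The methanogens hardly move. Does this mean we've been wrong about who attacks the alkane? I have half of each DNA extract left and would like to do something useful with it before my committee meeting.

No, this doesn't yet count against Smithella. It can't be 30% of the DNA in your 13C bottles if it is under 10% throughout their gradients, so first find out where it went. I'd consider three explanations, in this order.

1. It had grown less in the 13C bottles by harvest. Methanogenic cultures can run weeks to months later on uniformly 13C-labelled long-chain alkanes, so you may be comparing different growth stages. The cause is unknown and it isn't a given, so compare methane yields (theoretically 13.75 moles per mole) or residual octadecane, and sequence unfractionated DNA from all four. If Smithella is near 8% in the 13C extracts, the bottles differ, and you need to judge labelling by its density shift.
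2. It is partly labelled and sits between the fractions you sequenced. Old biomass and carbon from bicarbonate or residual tailings hydrocarbons all dilute the label, and its moderate GC content means it starts fairly light. The middle fractions would show this.
3. Fraction processing skewed the percentages. If Smithella is also scarce throughout the control gradients, check DNA recovery and sequence your blanks.

The Anaerolineaceae rise could partly reflect higher GC content, since the controls show it too. Even real labelling could come from feeding on metabolites or dead cells. The unmoved methanogens suggest weak labelling overall, which fits a late start, but check that the octadecane was uniformly labelled and, if you still have headspace, measure 13CH4.

Before the meeting, I'd sequence a few nanograms of each unfractionated extract and run qPCR for Smithella, total bacteria and, if your primers match, assA across every saved fraction. Plot copies against density for each bottle. A shift of around 0.01 g/mL over the controls in both replicates would be good evidence, with full labelling giving about 0.036. Sequencing all the fractions and scaling by total 16S copies gives you the same comparison for the other taxa.

Only respin if the fractions are gone or pooled, collecting about 20 per tube. Keep 50 to 100 ng for a metagenome, because finding which genome carries assA addresses the initial attack most directly. For now, tell the committee that Smithella remains the leading candidate, with its labelling unresolved. If the 13C bottles were behind, propose a repeat with each treatment harvested at the same conversion, allowing up to twice as long for the labelled ones. If you can't monitor methane, stagger their harvests later and more widely, then pair by conversion.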